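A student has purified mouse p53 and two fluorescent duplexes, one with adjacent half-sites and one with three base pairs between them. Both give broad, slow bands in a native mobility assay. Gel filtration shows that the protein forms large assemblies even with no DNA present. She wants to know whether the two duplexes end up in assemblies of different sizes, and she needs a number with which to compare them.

A quick verdict that slower bands mean more subunits would confuse mass with shape and charge. A better measurement follows from how each signal arises.

First, mild glutaraldehyde treatment links protein subunits, so SDS electrophoresis sorts the assemblies by approximate size. Second, fixed p53 keeps short duplexes with it, although the reagent barely reacts with double-stranded DNA. Third, a 20 bp duplex adds only about 12 kDa. It follows that dye will coincide with the protein bands that carry DNA, at about 260 kDa for one tetramer and 200–250 kDa higher for each additional one.

She should therefore fix each binding reaction in 0.025% glutaraldehyde for 20 minutes, run it unheated on a 4–12% SDS gel at 4°C, scan the fluorescence, and then stain the protein.

Stain also detects empty assemblies, so her comparison must use dye. Dividing within a lane cancels the amount loaded:

R = double-tetramer dye / single-tetramer dye.

She should expect nearly 0.6 for adjacent half-sites and 0.25 or less with her spacer. Because the retained fraction is unknown, R gives no affinity.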